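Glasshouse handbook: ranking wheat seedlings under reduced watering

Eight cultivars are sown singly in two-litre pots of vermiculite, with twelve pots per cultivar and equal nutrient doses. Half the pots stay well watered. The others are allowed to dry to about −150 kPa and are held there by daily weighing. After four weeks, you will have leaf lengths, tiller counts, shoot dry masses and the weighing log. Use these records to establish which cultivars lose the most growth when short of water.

1. Check what the plants grew in, because this decides what the ranking means. Mineral soil hardens as it dries. Even loose loamy sand can go from about 0.3 to 1 MPa in penetrometer resistance by −200 kPa, and 0.75 MPa reduces wheat leaf length and tillering with water freely available. A screen in such soil may mainly rank sensitivity to root impedance. These pots contain vermiculite, which barely hardens, so the ordinary comparison applies and no separate impedance experiment is needed.

2. Convert the logged weights to water contents, then to matric potentials, using a release curve for your vermiculite. Confirm that all cultivars spent a similar time near the target. Large plants dry their pots sooner, and longer exposure could be mistaken for greater sensitivity.

3. For each cultivar, divide mean shoot dry mass in the dry pots by the mean in its own watered pots. Repeat for tiller number and for leaf length, always comparing the same leaf position. Ratios keep a naturally small cultivar from looking badly affected merely because it is small.

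4. Fit a model containing cultivar, watering and their interaction, adding bench block if you used one. Analyse mass and length on a log scale so that the interaction tests differences in proportional loss. Use a count model for tillers.

5. Rank the cultivars with the lowest ratio as the most sensitive, and give confidence intervals. With six pots per treatment, neighbours in the ranking may be indistinguishable. Keep the traits separate, since they need not give the same order.

6. Report the result as sensitivity of early growth to water shortage, stating the medium, matric potential and duration. Make no claim about grain yield, because the plants were harvested long before it could be measured.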